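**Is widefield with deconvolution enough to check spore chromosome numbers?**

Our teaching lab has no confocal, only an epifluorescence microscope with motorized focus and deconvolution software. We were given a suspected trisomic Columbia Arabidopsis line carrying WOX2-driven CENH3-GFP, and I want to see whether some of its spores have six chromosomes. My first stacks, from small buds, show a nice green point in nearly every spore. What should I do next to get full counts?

The natural first move is to lengthen the exposure and deconvolve harder, but that will probably just sharpen autofluorescence. Even wild-type meiocytes, tetrads and young microspores have a green point, which goes away at the mid-uninucleate stage. Your reporter is not visible that early on any microscope.

Move to older buds and find late uninucleate spores, which are swollen and vacuolate, with one decondensed nucleus that now carries label. Stop short of pollen mitosis, when dots double and the resulting nuclei become difficult to read.

Not every lab gets this to work, so test your setup. Photograph a range of bud ages from wild type and a normal diploid reporter plant, with equal exposure and processing. You want the age at which wild type has lost its point and the diploid mostly resolves into five.

Focus through each entire nucleus, collecting three batches of at least 100 spores per line, and compare the distributions. A class of sixes absent from the diploid supports an extra chromosome. Occasional fours are expected from overlap, and would need meiosis II spreads and a tetrad micronucleus check to count as losses.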